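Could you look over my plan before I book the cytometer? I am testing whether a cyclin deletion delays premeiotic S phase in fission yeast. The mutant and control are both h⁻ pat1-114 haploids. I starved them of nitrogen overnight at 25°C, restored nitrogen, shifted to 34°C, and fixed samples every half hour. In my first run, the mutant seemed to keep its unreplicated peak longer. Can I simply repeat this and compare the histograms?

Yes. A lingering unreplicated peak can mislead when meiosis depends on an h⁺/h⁻ diploid expressing both mating types, because ade6-selected cultures contain cells that express only one. Your haploids enter meiosis through Pat1 inactivation, which bypasses that requirement, so keep your strains.

Repeat with independent cultures, confirm comparable G1 arrest, exclude clumps, and plot the fraction moving from 1C to 2C. Compare the times at which half have replicated, and follow nuclear divisions by microscopy. Report any delay as applying to Pat1-induced meiosis.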